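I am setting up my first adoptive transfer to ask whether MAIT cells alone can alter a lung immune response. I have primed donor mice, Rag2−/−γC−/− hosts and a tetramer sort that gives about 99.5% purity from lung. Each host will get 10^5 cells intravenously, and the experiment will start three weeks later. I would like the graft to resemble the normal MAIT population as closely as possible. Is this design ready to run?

Add a cleanup after transfer. Even that small impurity can grow to roughly one T cell in ten before you begin, leaving you unable to credit an effect to MAIT cells.

Record the input subset split. On day 2, give each host 0.1 mg anti-CD4 plus 0.1 mg anti-CD8 intraperitoneally. Repeat once on day 5 or 6. Your start date already allows the necessary two weeks from transfer.

You might expect this to spoil your representative graft, since many MAIT cells bear those molecules. However, the population that grows out reaches nearly its usual frequency, with CD4+, CD8+ and double-negative cells in approximately wild-type proportions. It is the conventional T cells that vanish. Nobody yet knows why.

The evidence is narrow, so try a few hosts with and without treatment first. Look for loss of tetramer-negative T cells, count MAIT cells, and compare their subsets with the input. Remember that leftover antibody can block staining. In the main experiment, include mice that receive only the antibodies, and do not prolong dosing without retesting.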